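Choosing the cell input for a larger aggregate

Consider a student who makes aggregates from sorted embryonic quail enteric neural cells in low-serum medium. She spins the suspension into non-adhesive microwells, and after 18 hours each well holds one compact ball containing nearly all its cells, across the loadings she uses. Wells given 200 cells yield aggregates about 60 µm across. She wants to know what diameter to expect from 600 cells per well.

Most people would first scale diameter by the cube root of cell number, and here that is correct. Higher input can give smaller, more numerous aggregates when these cells rotate freely in suspension, possibly because many clusters start together and later fuse poorly. In this case each well gathers its cells into a single ball, so the number of aggregates is fixed. Assuming equal packing, the expected diameter is 60 × (600/200)^(1/3), or about 87 µm. She can plan around that figure and measure the aggregates as usual.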